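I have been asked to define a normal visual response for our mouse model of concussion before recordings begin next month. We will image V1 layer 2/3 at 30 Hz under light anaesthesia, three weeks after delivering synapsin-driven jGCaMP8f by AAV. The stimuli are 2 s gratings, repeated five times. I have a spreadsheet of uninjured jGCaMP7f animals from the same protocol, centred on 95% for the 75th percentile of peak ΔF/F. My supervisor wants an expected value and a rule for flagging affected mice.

What stands out is that the spreadsheet is jGCaMP7f, while the new mice will carry jGCaMP8f and still be scanned at 30 Hz. Both are called fast, but under these conditions jGCaMP8f gives only about 0.4 times the peak. Its stronger single-spike response does not help me predict this score. Brief peaks slip between frames 33 ms apart, and quicker decay with a more linear response probably limits build-up during a grating. Using the spreadsheet directly, I would diagnose a deficit of about 60% in an uninjured mouse.

First, I will make the analyses match. I will subtract 0.7 times the neuropil signal, average the 0.7 s before each stimulus for F0, and calculate (F − F0)/F0. Each cell contributes its peak at its preferred grating, with five trials and the same inclusion rule in both datasets.

Second, I will convert the benchmark. Since 95% × 0.4 is 38%, I will tell my supervisor to expect a little under 40%.

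Third, I will identify responsive cells by one-way ANOVA at P < 0.01 for a stimulus-evoked increase, because an old ΔF/F floor would discard real responses. If we measure decay, the trial-averaged peak must also exceed baseline by four standard deviations. The responsive fraction needs its own jGCaMP8f norm.

Fourth, I will base the flagging rule on sham-treated jGCaMP8f mice, with one score per animal. The ratio has thin support and supplies no between-animal spread, so these controls will both test the prediction and set the limits.

Fifth, I will record a narrower field at about 120 Hz, keep every fourth frame, and compare amplitudes. Blank periods get identical processing, since noise alone raises maxima. That will estimate the sampling loss, although faster scanning may leave much of the gap.

If we later use awake mice, different stimuli, another frame rate or a time-averaged score, I will remeasure the ratio.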